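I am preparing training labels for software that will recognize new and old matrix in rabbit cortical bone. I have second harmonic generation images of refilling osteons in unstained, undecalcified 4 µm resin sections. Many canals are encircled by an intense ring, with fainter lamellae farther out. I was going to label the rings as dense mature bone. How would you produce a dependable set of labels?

Those rings are probably deep osteoid. In sections like yours, expect this unmineralized layer to give more signal than mature bone, although its fibrils are much sparser. Its molecules seem to line up before most fibrils form, while mineral may suppress the signal farther out. Your proposed labels would teach the software the reverse.

Finish the optical imaging first, including a look through rotating crossed polarizers. Deep osteoid should show birefringent bands continuous with the lamellae, whereas superficial osteoid should not.

Next, obtain calcium and phosphorus maps from those exact sections. A ring around 8 µm wide cannot be labeled reliably from a neighboring slice. Align each pair with osteocyte lacunae as landmarks, because the visible canal wall may differ between images.

Mark bordering matrix that gives second harmonic signal but has little or no mineral as provisional deep osteoid. Mark the calcium plateau as mature bone, and give the intervening gradient, roughly 10 µm across, its own class.

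This pattern has not been widely tested, so verify it in several rabbits before training, and allow for canals with no ring.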